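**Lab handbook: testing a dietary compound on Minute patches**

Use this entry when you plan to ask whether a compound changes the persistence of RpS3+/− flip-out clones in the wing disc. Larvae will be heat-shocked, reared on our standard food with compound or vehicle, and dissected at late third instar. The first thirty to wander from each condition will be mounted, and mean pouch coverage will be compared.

Taking the first thirty wanderers leaves each group's sex ratio to chance. Minute coverage is lower in males, where these cells probably grow more slowly relative to wild-type neighbours. A surplus of females can make an inert compound look protective.

1. Sort about 15 larvae of each sex per condition, taking both sexes from the same vial, so that their rearing is matched.
2. Use one heat shock for compound and vehicle, and repeat the same-sex controls in every batch, because coverage drifts between batches even within a sex.
3. Divide loser area by pouch area for each disc. Compare males with females in each condition to see whether pooling would distort the mean.
4. Compare compound with vehicle within each sex, which keeps sex ratio out of the estimate.
5. Stain for cleaved Dcp-1 at 1:2500 and image the whole pouch in 1 µm Z-steps. Score the apoptotic fraction of loser cells within 8 µm of the border, because a compound can reduce death without enlarging patches.
6. If the sexes differ, first try running all repeats in one sex.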